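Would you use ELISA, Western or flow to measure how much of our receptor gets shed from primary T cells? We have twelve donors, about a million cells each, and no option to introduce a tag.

I'd use a sandwich ELISA on the supernatants. It measures the released receptor directly, needs no tag and handles twelve donors easily. Both antibodies must recognize the ectodomain.

Plate 150,000 cells in 150 microliters per round-bottom well. That allows three conditions in duplicate per donor: vehicle, your stimulus, and stimulus plus a sheddase inhibitor. For a metalloprotease substrate, try 10 to 25 micromolar TAPI-1, added 30 minutes beforehand. PMA at 25 to 50 ng/mL for an hour is a good trigger for ADAM17, while CD3/CD28 stimulation is more physiological and may need 24 hours or longer for enough receptor to accumulate.

Pellet the cells at 300 g for five minutes, clear the supernatant again at 2,000 g, and freeze it so all donors can be assayed together. Include a medium-only blank, especially with human serum, which may contain the soluble receptor. Report picograms per million viable cells and compare conditions within each donor.

The other methods answer slightly different questions:

- Flow shows which subsets lose surface receptor, so I'd run it on the leftover pellets with a viability dye. Internalization also lowers staining, but loss that the inhibitor prevents is good evidence of shedding. It becomes my first choice if no suitable ELISA exists.
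- Western is best for checking fragment size, but will probably be too insensitive at these cell numbers. Save it for expanded cells from one or two donors.

If you need the fraction shed, lyse the pellets instead of staining them and run them in the same ELISA, after checking spike recovery in lysis buffer. Divide the amount in the supernatant by the amount in supernatant plus lysate.

Before committing your samples, run a time course on spare cells to check that the signal falls within the standard curve. If it is too low, halve the culture volume, collect for longer or move to a more sensitive electrochemiluminescence assay.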